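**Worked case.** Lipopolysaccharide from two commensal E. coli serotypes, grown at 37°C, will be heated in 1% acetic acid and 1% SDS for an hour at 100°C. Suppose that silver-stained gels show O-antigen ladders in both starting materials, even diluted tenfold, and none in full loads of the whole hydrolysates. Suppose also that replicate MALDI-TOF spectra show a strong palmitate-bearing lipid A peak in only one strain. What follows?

Samples of different origin are sharing one reaction time and strength. Where a reaction goes nearly to completion for one sample and barely starts for another, the procedure can create a difference. An acid-resistant strain, for instance, may release a small, unrepresentative share of its lipid A and still give a clean spectrum. It then needs stepwise stronger hydrolysis, confirmed by a second method.

That explanation requires substantial uncleaved material. Here a tenth of the starting ladder would be visible, and none remains, so both strains are roughly 90% cleaved or better. Keep the standard hour, since further hydrolysis would only risk damage. Report the conditions, and conclude that the strains differ in palmitate-bearing lipid A when grown this way.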